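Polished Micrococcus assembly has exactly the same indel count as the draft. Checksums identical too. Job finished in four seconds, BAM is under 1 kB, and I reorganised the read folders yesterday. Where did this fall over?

It almost certainly failed at read mapping, because the reorganisation left a stale path, broken symlink or empty filename match. A BAM that small holds little beyond a header, so the polisher returned your draft unchanged.

Run samtools view -c on the BAM, expecting zero, then ls -lL on the exact read paths in the script. If they resolve, check that the files contain reads with seqkit stats, and look in the mapper log for an index error.

Fix the paths and delete the old BAM, its index and the polished output so that nothing gets skipped. The rerun should map well over 95% of reads. Adding set -euo pipefail and a minimum mapped-read check will make this fail visibly next time.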